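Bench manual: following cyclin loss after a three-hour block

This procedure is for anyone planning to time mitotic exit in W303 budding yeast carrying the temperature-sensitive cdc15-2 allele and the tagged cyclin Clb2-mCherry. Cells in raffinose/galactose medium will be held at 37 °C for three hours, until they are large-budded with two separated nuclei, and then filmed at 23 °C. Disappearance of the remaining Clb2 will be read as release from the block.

1. Use Clb2 as the readout. It misleads when taken as proof of chromosome reattachment after the spindle poison nocodazole. Among W303 cells washed after three hours of that drug in raffinose/galactose, most complete degraders start with foci of Mad2, the checkpoint protein that signals unattached chromosomes. A cdc15-2 block comes in late anaphase, when the chromosomes have already attached and separated. There is no reattachment to wait for, so Mad2 imaging is unnecessary.

2. Cool the cells promptly to 23 °C and start the clock. Cooling restores the Cdc15 kinase needed for mitotic exit, and a slow shift blurs the starting time.

3. Keep exposures brief and constant, so that bleaching contributes little to the fall in fluorescence.

4. Measure mother and bud together, then subtract background and smooth the trace. The remaining cyclin is shared between the two compartments.

5. List cells that retain Clb2 separately, since they have no completed exit to time.

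6. For the rest, record when the decline begins and ends, and report these values as the timing of mitotic exit.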